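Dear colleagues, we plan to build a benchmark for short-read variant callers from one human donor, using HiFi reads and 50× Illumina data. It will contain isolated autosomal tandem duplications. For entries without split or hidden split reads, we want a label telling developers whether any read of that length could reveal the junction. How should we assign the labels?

Your labels would describe what a sequence contains, using what one process manages to return. Methods that copy mixtures can shortchange the same members every time, making them seem rare or nonexistent. In plant transcript cloning, for instance, the commoner form of a gene can be scarce in every replicate because one primer pair amplifies it badly.

Here the neglected member would be the junction sequence. Labelling every unsupported entry as undetectable would write off targets that correct short reads could reveal. In human Illumina data, around three in four unsupported duplications have distinguishable junctions, yet hardly any error-free reads span them. Poor sequencing is the likely explanation, though its mechanism is unsettled.

Please give each entry two values, both obtained from a long-read consensus of its allele with 2 kb flanks and no residual variants. The first is expected support, the proportion of read-length breakpoint windows that prefer a reference carrying the duplication to the original. The second is the number of real reads crossing the breakpoint without mismatches or indels.

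Label expected support below 0.3 as "poorly distinguishable". Label 0.5 or above with fewer than five clean reads as "distinguishable, probably poorly sequenced". Where both values are high, inspect alignment and caller thresholds before labelling.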